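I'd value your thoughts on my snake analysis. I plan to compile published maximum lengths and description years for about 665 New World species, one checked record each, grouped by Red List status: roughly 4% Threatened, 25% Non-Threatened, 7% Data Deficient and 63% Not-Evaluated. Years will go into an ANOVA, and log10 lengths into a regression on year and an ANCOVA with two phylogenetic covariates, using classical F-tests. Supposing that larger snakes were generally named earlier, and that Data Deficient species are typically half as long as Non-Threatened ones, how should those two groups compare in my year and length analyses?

These F-tests compare differences between means with the scatter within groups, and with decent sample sizes they tolerate quite a lot of non-normality. You'd have about 47 Data Deficient and 166 Non-Threatened species. Description years may be skewed and the groups' spreads unequal, so could that mislead you? It could shift a borderline p-value, but means from samples this large are well behaved, and logging removes much of the skew in length.

Halving length is a difference of 0.30 in log10 units. Taking a rough within-group standard deviation of 0.3, the standard error of that difference is about 0.05. A gap of some six standard errors won't be created or hidden by moderate departures from the assumptions.

So Data Deficient snakes should come out clearly shorter and, given the negative slope of length on year, described later on average than Non-Threatened ones. The size of the year gap depends on how tight that relationship is. Phylogenetic adjustment may trim the length gap, but I'd expect the Data Deficient mean to remain lower.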